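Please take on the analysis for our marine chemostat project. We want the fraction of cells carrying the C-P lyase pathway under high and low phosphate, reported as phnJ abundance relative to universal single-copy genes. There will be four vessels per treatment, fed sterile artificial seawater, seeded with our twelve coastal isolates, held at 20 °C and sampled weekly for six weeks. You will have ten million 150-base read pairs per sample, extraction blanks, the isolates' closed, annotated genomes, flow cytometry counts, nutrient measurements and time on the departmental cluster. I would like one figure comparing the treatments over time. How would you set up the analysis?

Ten million read pairs give me about three billion bases per sample. If the genomes average four megabases, that is roughly 750-fold coverage shared among the twelve isolates. Since phnJ is about 850 bases long, I would expect a couple of thousand pairs if every cell carried it, and around twenty if one in a hundred did. Counting noise would matter for very rare carriers, but at ten percent it is under one percentage point, probably less than the variation between vessels.

I might worry about missing divergent copies of phnJ or counting related genes, but the closed genomes tell me where every copy sits and whether the rest of the pathway accompanies it. Reads shared between close relatives do little harm when I am summing by gene family. Reagent contamination should be tiny beside the DNA from a chemostat culture, and the blanks will show whether it is.

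Replication could bias the ratio, because growing cells hold extra copies of genes near the origin. However, if doubling takes around a day and copying the chromosome takes an hour or two, the excess is only a few percent. I am guessing at the dilution rate, but provided both treatments share it, much of that bias should be common to both.

I would therefore run the analysis as requested, mapping trimmed reads against all twelve genomes together and dividing summed phnJ depth, allowing for annotated copy number, by the median summed depth of the single-copy gene families. I would compare treatments with the vessel as the replicate and weeks as repeated measurements. The figure will show estimated carrier fraction against week, with a thin line for each vessel and a heavier mean for each treatment.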